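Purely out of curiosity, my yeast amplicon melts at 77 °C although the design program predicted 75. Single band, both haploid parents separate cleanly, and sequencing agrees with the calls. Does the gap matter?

No, a 2 °C gap is entirely ordinary. Design programs calculate melting temperature using assumed salt conditions, whereas your master mix has its own magnesium concentration and additives, and the dye itself tends to stabilise the duplex. Ramp rate and instrument calibration contribute a little too.

Genotyping depends on reproducible differences between samples run together, and your single band, clean parental separation and sequencing show that the assay works. Record 77 °C as the expected value and keep both parents on each plate, since the number may move again with a different mix or instrument.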